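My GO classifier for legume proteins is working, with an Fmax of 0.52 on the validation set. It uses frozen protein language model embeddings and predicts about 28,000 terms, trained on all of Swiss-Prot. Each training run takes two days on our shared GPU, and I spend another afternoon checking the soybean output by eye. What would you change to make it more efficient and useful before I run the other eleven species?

I would cut the label set to terms that make sense in plants and have enough examples to learn. Many of your 28,000 outputs are animal-specific or extremely rare, so they cost compute and probably create much of what you check by eye. Start from terms with experimental support in any green plant, add plant-only terms, and include all their ancestors. Review conflicts with GO taxon constraints individually, because deleting whole branches loses real plant terms, such as epidermal cell fate specification, that sit under animal-defined ones. Propagate annotations to parent terms before restricting them, so excluded labels fall back to their most specific allowed ancestors. Then keep terms with at least 20 to 50 training proteins, which should leave several thousand. Keep the non-plant proteins initially, since they still teach conserved functions, and cover rare terms by homology transfer.

Two days is also very long for frozen embeddings, so check whether you recompute them every epoch. Save one mean-pooled vector per protein, which takes only a few gigabytes for Swiss-Prot, and train a one or two layer head with batches of about 512, mixed precision and early stopping. That should take minutes to an hour or so. If you already cache them, profile data loading and the Fmax calculation. The other eleven species need only embedding and inference, with no retraining.

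Before scaling up, find out whether 0.52 holds for plants. Evaluate on experimentally annotated plant proteins, split from training by sequence cluster at about 30% identity, and score the three GO aspects separately. Compare against term frequency and DIAMOND transfer baselines, and rescore the old model on the same reduced labels, because changing labels changes Fmax and a plant-specific set may not improve accuracy. Blending your scores with DIAMOND often helps, and if DIAMOND wins outright, reserve the classifier for proteins without good hits.

Replace the afternoon of inspection with an automatic report covering annotation coverage, unreviewed taxon conflicts, agreement with InterProScan and recovery of 50 to 100 well-known legume genes. Include nodulation genes, since Arabidopsis cannot test those, and exempt their terms from your frequency cutoff. Choose score thresholds on the plant validation set, and ensure parents never score below their children. Then run soybean and Medicago as a pilot, freeze the settings, and review only flagged cases in the rest.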